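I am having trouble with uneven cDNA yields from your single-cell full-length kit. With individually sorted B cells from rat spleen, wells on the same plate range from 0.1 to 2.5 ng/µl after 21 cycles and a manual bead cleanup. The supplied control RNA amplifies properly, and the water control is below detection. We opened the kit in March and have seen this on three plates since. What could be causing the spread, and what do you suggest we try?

The likeliest cause is variation in what reaches each well, both from the cells themselves and from sorting, with bead cleanup adding to it. Your controls suggest the reagents are working, so the kit's age is a low priority.

Resting B cells contain very little RNA, while activated cells and plasmablasts contain far more, so a severalfold spread is normal. If you have index data, check whether yield rises with forward scatter. A tighter size gate will narrow the range, provided you don't need the larger cells.

The lowest wells may have received a damaged cell, or a drop that missed the lysis buffer. Use a viability dye and single-cell sort mode, check alignment at all four corners, and spin and freeze plates immediately. Keep cells cold and suspend them in buffer free of serum, calcium and magnesium.

Manual cleanup can also lose much of a small yield. Bring beads to room temperature, resuspend them often, use fresh 80% ethanol, and elute once the pellet turns matt, before it cracks. Working a few columns at a time keeps drying even.

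To separate these, run one plate with eight wells of 10 pg control RNA from a single mix, eight wells of ten cells, 24 single cells and a few blanks, all cleaned up together. If the RNA replicates vary by more than about twofold, look at cleanup, pipetting and sealing, especially if edge wells are low. If only the single cells vary, the cause is deposition or biology. If even the ten-cell wells are weak, suspect cell condition or buffer carryover.

Quantify with a fluorescent dye assay and run several high and low wells on a Bioanalyzer. Low wells with a clean peak around 1 to 2 kb are generally usable after normalising library input, while mostly short fragments indicate degradation. If many are intact but too dilute, add one or two cycles. If the RNA replicates remain uneven, send us the traces and lot number.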